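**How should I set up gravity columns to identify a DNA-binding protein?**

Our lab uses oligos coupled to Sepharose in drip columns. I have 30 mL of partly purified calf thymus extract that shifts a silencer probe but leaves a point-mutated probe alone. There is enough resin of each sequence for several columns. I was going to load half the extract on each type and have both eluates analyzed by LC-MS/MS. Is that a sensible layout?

**Accepted answer**

Pour four columns, and run half your extract through mutant then wild-type resin, and the other half through wild-type then mutant. Analyze the eluate from the second column of each pair.

With only two columns, general DNA binders can overwhelm both protein lists. Mutant resin also retains a little of the specific factor, making it look like background. An upstream column soaks up sticky proteins in each pair, and in the control pair it traps your factor too.

1. Start with your most active prefractionated material. Dialyze it to the salt concentration of your shift assay and add poly(dI-dC). Try 15 µg/mL and titrate, as cleaner preparations require less.
2. Pack two columns per sequence, matching bed volume and DNA density.
3. Load 15 mL on a mutant column and 15 mL on a wild-type column. Recirculate in the cold room, initially for about an hour, and collect each flow-through.
4. Assay both. You want a strong shift from the mutant flow-through and very little from the wild-type one. If activity breaks through the wild-type resin, enlarge both beds or repeat this pass for both halves.
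5. Apply each flow-through to an **unused column of the opposite sequence** under the same conditions.
6. Give those two columns identical washes and KCl steps, going to 1 M if necessary. Find the activity, which should emerge only from wild-type resin, and submit that step from both columns.
7. Sort the enriched hits by spectral count and number of distinct peptides, because contaminants will persist.
8. Test in vitro translated candidates individually and in combination, in case binding takes several subunits. They should mimic the thymus band's mobility and competition behavior, and their antibodies should supershift the native band.

This layout is not widely validated, so pilot it on a small aliquot. Abandon it if mutant resin removes much of the activity or the factor dies over two passes.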